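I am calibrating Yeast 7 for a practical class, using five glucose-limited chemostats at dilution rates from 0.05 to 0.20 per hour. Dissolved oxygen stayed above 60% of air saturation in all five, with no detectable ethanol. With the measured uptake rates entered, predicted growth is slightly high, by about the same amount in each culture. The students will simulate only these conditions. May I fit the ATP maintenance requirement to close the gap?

Yes, fitting maintenance is reasonable here. It would be premature if the excess appeared at high glucose-to-oxygen uptake ratios, where Yeast 7 can gain growth from an unrealistic loop involving mitochondrial aspartate transport. Your cultures all had ample oxygen and made no ethanol, so none is in that regime. Glucose alone limits them, and a small, constant offset is what an underestimated maintenance demand would produce.

Keep your uptake constraints. Find the reaction for non-growth-associated ATP hydrolysis, or add one if your file lacks it. Raise its lower bound in small steps, maximizing growth in all five conditions at each step. Choose the single value that minimizes the sum of squared differences between predicted growth and dilution rate.

Then plot predicted against measured growth. The slope should be near one, and the residuals should scatter around zero. Correlation alone will not tell you whether the offset has gone. Give the students the fitted value along with the range of aerobic, glucose-limited conditions it covers.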